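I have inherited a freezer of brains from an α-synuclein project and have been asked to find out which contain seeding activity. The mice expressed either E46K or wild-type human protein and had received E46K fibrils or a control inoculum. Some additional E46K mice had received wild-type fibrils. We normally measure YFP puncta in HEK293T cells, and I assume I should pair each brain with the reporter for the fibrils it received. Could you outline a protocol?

The most important change is to test the brains that received E46K fibrils on full-length E46K,A53T α-synuclein–YFP. With E46K alone, you could label those groups negative despite their containing seeds. One explanation is that slowly growing aggregates persist in neurons but get lost in cells that double every day. A53T would provide the missing speed while E46K maintains the fit. This remains a hypothesis, with little evidence across cell types, so build in a pilot.

1. Sort the brains by inoculum and host. Assign E46K fibrils in either host to the double mutant. Assign wild-type fibrils in E46K mice to wild-type or A53T reporters. For anything poorly documented, try several lines, including the likely matching variant with and without A53T.

2. Find brains in which histology or biochemistry confirms aggregates, and use them to pilot the candidates alongside your E46K line. Do not rely on the original fibril stocks, because their reporter preferences can change in the animal.

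3. Expose the cells to extract for about four days, image them, and divide the total fluorescence in aggregates by the number of cells.

4. Give every line its own baseline using control-inoculated brains, as background can vary severalfold between lines. Take forward the reporter that best distinguishes confirmed positives from that baseline, and run the remaining samples.

5. Follow up negatives with phosphorylated α-synuclein staining and blots for insoluble total α-synuclein. If either shows aggregates, suspect the reporter. Include apparently healthy mice in the cell assay too, since seeds can be present without symptoms or phosphorylated inclusions.

6. Follow up positives by estimating the most inoculum that could remain, which is injected mass × fraction of brain per well ÷ well volume. Titrate fibrils on the same line to find its detection limit. Attribute the signal to newly formed seeds only if your estimate is comfortably below that limit.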